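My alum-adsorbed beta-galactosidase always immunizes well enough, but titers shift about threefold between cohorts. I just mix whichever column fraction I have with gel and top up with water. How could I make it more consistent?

The likeliest cause is the changing fraction, since each brings different salts, purity, aggregates and endotoxin. Phosphate in particular weakens adsorption. Topping up with water also varies the final salt level, and low salt may weaken responses to some antigens on aluminum hydroxide even when they adsorb well.

1. Pool enough good fractions for the whole study and exchange them into 10 mM histidine, 150 mM NaCl, pH 7.
2. Measure protein, purity and endotoxin, then freeze single-use aliquots at −80 °C without gel, checking that activity survives thawing.
3. Fix the recipe, for example 10 µg protein and 100 µg aluminum per mouse, from one well-shaken gel lot. Top up with buffer instead of water, keeping final NaCl near 140 mM, and mix for an hour.
4. Spin a sample to confirm high, consistent adsorption, and resuspend before each injection.

Include a reference serum on every ELISA plate. If cohorts still differ when assayed together, match animal age, sex and bleed day.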